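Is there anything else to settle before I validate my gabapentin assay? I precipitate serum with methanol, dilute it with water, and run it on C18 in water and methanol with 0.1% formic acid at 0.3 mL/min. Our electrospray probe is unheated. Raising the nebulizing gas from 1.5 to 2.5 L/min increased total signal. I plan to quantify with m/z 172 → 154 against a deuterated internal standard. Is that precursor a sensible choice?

Switching precursors just because your probe is unheated would leave you monitoring an ion you have no reason to expect. With acetonitrile-rich eluent, such probes can divert small amines into [M+ACN+H]⁺, particularly at high nebulizing gas and LC flows. Total signal then rises while [M+H]⁺ fades, and the adduct may quantify better.

Your extraction and separation both use methanol, however, so there is no acetonitrile to form that adduct. Keep 172. Optimize the gas on your transition's signal-to-noise ratio, fix the settings, and validate calibration, matrix effects, accuracy and precision as usual.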